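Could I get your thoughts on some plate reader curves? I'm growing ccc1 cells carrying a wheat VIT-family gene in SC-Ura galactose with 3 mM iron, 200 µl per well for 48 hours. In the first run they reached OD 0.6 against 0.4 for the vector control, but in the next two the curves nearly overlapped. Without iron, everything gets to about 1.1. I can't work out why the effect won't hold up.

My best bet is that the available iron varies between runs, and any rescue is small enough to disappear with it. For now, one positive run in three doesn't establish an effect.

Look first at where the curves overlapped. If both approached 1.1, the iron was too weak. If both stayed low, the stress was too harsh, induction was poor or there is no rescue.

1. Ferrous iron oxidises in shaken wells, changing the dose and forming precipitate that adds to OD. Make FeSO4 fresh, use one batch of medium at a fixed pH around 4.5 to 5, and include 1 mM ascorbate throughout. Subtract cell-free blanks for each dose and time point.
2. The precultures may differ. Cells coming from glucose meet the iron before making the transporter. Grow in raffinose, induce with 2% galactose for four to six hours, and inoculate log-phase cells at OD600 0.05.
3. Evaporation and settling could explain a 0.2 difference over 48 hours. Fill the outer wells with water, randomise positions and shake well before each reading.
4. Transformants can vary in expression or acquire suppressors. Use at least three fresh ones per construct, never previously exposed to high iron.

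Next, run 0, 1, 2, 3 and 5 mM iron with your gene, empty vector and a CCC1 positive control. Rising blanks indicate precipitation, scatter among wells of one culture indicates plate effects, and consistent differences between transformants indicate clonal variation. Choose a dose where CCC1 clearly beats the vector, then repeat on three days, comparing area under the curve relative to each culture's no-iron control.

If CCC1 rescues reliably and the wheat gene doesn't, check your strain background. Some VIT-like (VTL) proteins rescue in the W303-derived DY150 but not in BY4741. That may not hold for your gene, but retest a BY4741 negative in DY150 ccc1 before interpreting it. If it fails in DY150, check expression and vacuolar localisation, as it may be mistargeted or prefer another metal. If the controls also wander, switch to serial dilution spots on 3 to 7 mM iron plates, which often show weak rescue more clearly.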